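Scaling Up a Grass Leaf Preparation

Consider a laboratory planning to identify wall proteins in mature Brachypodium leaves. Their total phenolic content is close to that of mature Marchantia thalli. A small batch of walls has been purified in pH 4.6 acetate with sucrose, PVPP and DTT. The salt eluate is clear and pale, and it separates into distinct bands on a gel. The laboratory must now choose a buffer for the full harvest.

The same buffer should be used at full scale. Extra protection is called for when tissue browns heavily during acidic wall purification, as Marchantia does with DTT as its sole reductant. Such material receives 10 mM TCEP, 20 mM DTT and PVPP ahead of grinding, because the pigments persist through gel filtration. Matching Marchantia in total phenolics does not imply sharing that behavior. The pale eluate shows that these leaves are adequately protected already, so purification, salt extraction and desalting can proceed without modification.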